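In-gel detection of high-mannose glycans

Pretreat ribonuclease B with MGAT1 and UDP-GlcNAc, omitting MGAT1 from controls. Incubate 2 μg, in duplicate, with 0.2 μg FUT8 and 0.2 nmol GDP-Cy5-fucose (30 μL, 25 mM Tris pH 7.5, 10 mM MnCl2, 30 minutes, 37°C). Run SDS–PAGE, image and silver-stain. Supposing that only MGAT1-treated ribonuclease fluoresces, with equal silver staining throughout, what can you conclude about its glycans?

FUT8 efficiently fucosylates the innermost GlcNAc of an N-glycan once MGAT1 has added GlcNAc to the α1,3-mannose arm. Equal silver staining excludes unequal loading or protein loss as the reason for the dark controls. Those controls also contain FUT8 and the fluorescent donor, so nonspecific dye binding cannot explain the signal. MGAT1 acts on Man5GlcNAc2, whereas the larger Man6–Man9 forms need α1,2-mannosidase trimming before they can be labelled efficiently.

Ribonuclease B therefore carries high-mannose N-glycans that MGAT1 can prime, consistent with Man5GlcNAc2 with an unfucosylated core. It has no detectable hybrid or complex glycans that FUT8 can label directly.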